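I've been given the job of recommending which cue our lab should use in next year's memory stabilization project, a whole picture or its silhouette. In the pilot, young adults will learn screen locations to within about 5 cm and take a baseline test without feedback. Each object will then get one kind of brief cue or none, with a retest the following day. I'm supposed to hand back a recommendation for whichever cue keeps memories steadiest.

My recommendation will only be as good as my measure of steadiness. I could rank the cues by how little error grows overnight, but an object could swing from above its target to below it with no growth at all. I might pass over the cue that really holds answers still. And people do hold on to their imperfect answers: I should expect around 75 percent of retest placements to sit closer to the baseline placement than to the real location.

So I need raw coordinates exported from both tests. I'll leave out wild baseline guesses and make sure the three conditions start with similar error. Then I'll calculate each object's drift, the straight line from where that person first put it to where they put it at retest. Within each person, I'll subtract each cue's mean drift from the uncued mean and compare those two benefits.

I have no assurance that this separates the cues more sharply, but it is the property the lab wants. Distance from the real location goes in the same table, so nobody mistakes steady for correct. I'm fixing the rule now: I'll rank the cues by how much they reduce drift.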